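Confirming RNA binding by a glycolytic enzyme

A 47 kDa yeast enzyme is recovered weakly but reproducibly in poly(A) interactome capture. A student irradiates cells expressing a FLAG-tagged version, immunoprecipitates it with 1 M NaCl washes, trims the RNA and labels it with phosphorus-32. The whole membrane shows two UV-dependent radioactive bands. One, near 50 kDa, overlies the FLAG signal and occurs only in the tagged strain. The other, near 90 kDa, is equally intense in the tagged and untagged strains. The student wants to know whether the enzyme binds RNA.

Score the band at the expected mass and treat the upper band as background from the purification.

Label at an unexpected size needs more attention when it depends on the tag and coincides with a minor tag-reactive species. A scarce form of the protein may then account for the weak capture, and reading only the main band would miss it. Here, however, the 90 kDa signal is just as strong in cells that contain no tagged enzyme, so a form of the tagged enzyme cannot explain it.

Proceed with the ordinary analysis. Measure the radioactivity at 50 kDa, subtract the background at that position in the irradiated untagged lane, and divide by the FLAG signal from an unsaturated exposure of the same membrane. Repeat this with independent cultures, including a known binder as a positive control.

Because the 50 kDa label requires both UV and the tag, and lies on the enzyme's own band, it supports direct RNA contact in cells. The ratio does not measure affinity, since crosslinking and labeling efficiencies also contribute to it.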